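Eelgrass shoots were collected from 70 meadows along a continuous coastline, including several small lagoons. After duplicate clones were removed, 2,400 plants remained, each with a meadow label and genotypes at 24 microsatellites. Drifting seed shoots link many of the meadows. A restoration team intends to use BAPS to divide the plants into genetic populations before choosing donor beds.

Ordinarily one would allow perhaps 20 clusters and trust matching replicates, but these can all share the same mistake.

Gene flow leaves a lagoon's allele frequencies only slightly different from its neighbours'. With N plants and maximum K, starting clusters average at least N/K members, here 120. A lagoon's few plants are easily swallowed, and because each carries little evidence alone, the search may never separate them.

A test follows from the sampling. Every arrangement of whole meadows is also an arrangement of plants, and its log marginal likelihood (logML) is analytical. For identical plants, loci and model:

optimal plant-level logML ≥ best meadow-level logML.

So cluster meadows first, a far smaller search, and call the best score B. Any plant-level result below B is demonstrably suboptimal. Repeat plant-level searches at K = 100, 300, 500, 800 and beyond as needed, until scores level off at or above B. Where supported, also initialize from the meadow solution. Retain the top scorer. The inequality cannot certify a global optimum, and heavily mixed meadows make it a weak test.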